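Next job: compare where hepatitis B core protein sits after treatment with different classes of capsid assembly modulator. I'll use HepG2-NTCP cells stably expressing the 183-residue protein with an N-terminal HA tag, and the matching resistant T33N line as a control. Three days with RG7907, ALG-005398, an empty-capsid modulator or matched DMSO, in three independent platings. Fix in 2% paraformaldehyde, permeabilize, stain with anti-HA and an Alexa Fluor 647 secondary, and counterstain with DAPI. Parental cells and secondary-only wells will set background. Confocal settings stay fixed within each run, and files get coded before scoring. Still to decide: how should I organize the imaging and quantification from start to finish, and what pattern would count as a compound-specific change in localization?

The straightforward expectation is that the aggregating modulators, RG7907 and ALG-005398, gather core into bright, mainly nuclear foci, possibly differing in size and number. The empty-capsid modulator should leave a more diffuse signal, perhaps shifted toward the cytoplasm. T33N should resemble its own DMSO control wherever the mutation confers resistance at the dose used.

Could foci just reflect overexpression or fixation? The DMSO wells share both, so neither alone would explain a treatment difference. General compound stress should also appear in T33N. The design already separates these explanations from action on core.

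I'll stain all conditions from each plating together, set background from parental and secondary-only wells, and choose settings that leave the brightest foci unsaturated. Fields will be picked on DAPI alone at preset positions and collected as z-stacks, aiming for roughly 100 to 200 cells per condition per plating.

On coded files, I'll segment nuclei from DAPI and use a fixed-width surrounding ring to sample cytoplasm. One set of rules will give the background-subtracted nuclear-to-cytoplasmic ratio, nuclear HA intensity, the fraction of cells with foci, and focus number, size and compartment. I'll record cells per field and tally mitotic or fragmented nuclei separately. After decoding, I'll summarize each plating and compare treatments with their matched DMSO, using n = 3 and testing whether the effect differs between wild type and T33N.

A compound-specific change is a shift in compartment ratio or focus pattern that recurs in all three platings, differs from DMSO, and is absent or much weaker in T33N. Foci shared by RG7907 and ALG-005398 but missing with the empty-capsid modulator would indicate a class effect, while a consistent difference between those two would distinguish the compounds at the doses tested. The planned comparison supports that reading.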